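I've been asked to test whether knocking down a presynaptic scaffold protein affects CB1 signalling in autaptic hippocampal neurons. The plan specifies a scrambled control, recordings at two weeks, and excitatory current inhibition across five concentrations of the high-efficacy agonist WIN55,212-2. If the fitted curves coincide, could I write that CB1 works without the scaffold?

I would be calling a part dispensable from an outcome that may be easy to achieve. Such outcomes stay at their limit while the activity beneath them drops. Platelets keep their shape after losing much of their pulling force, probably because shape takes so little of it.

My equivalent of shape is WIN inhibition, which probably leaves many receptors to spare. I could dismiss a scaffold that natural signalling depends on.

I'd have expected the EC50 to warn me, but it too can stay put while CB1 loses most of its endocannabinoid response. The literature is divided, so I need to test this myself. I'll add 2-AG at 0.1–10 µM and the partial agonist THC at 0.01–1 µM, all at 0.1 Hz. If 2-AG shifts rightward and THC's maximum falls, I'll report reduced function, without claiming fewer receptors. I'll write that CB1 works normally only if both match the scrambled control.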